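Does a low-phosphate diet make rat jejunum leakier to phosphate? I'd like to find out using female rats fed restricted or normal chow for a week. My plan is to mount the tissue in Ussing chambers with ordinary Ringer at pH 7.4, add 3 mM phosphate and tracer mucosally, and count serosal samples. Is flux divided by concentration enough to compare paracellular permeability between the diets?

Check the opposite direction first. In male mouse jejunum at pH 6 with sodium and glucose, absorption down a 2 mM gradient is greater than reverse flux, although the two are alike at 70 mM. With your species, sex and pH, treat that imbalance as something to anticipate and test. I favor a carrier as its source, in which case a dietary rise in transport could pass for leakiness.

Mount adjacent pieces from each rat and clamp both to 0 mV. Give one the 3 mM phosphate and tracer mucosally, and give the other the same serosally. Calculate steady flux per unit area for each.

Agreement between directions on both diets would persuade me that your original calculation is reasonable, allowing for a small hidden active component. If absorption is higher, repeat without sodium or with a NaPi-IIb inhibitor. Where that removes the difference, divide blocked or reverse flux by donor concentration for passive permeability. Where it doesn't, report total permeability only.

Budget for both directions in both diet groups.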